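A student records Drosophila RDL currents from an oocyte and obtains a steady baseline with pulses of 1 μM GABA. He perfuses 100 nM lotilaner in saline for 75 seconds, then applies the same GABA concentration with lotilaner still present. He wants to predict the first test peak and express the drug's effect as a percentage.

Question 1. When can lotilaner enlarge a first response?

It can do so when it arrives together with low GABA on fly RDL receptors that have never encountered it.

Question 2. Should he expect that here?

He should not. His receptors have already spent 75 seconds in lotilaner, so the first test peak should be smaller than control, as usual for an antagonist.

Question 3. How should he quantify the effect?

The ordinary calculation applies: percent inhibition = 100 × (1 − test peak / last control peak). He should state the preincubation time alongside it.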